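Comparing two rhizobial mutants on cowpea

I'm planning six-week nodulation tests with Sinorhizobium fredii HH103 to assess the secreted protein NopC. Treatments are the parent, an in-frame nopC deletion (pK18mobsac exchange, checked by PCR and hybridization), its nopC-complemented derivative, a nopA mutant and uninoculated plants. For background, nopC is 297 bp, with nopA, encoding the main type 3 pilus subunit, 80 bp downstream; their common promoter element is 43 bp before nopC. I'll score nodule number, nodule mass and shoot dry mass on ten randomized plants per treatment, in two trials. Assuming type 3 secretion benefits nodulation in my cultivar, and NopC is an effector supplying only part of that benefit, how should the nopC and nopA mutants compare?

My first question is whether deleting nopC could also silence nopA, since they share a promoter. If it did, the pilus would fail, both mutants would look alike, and I would credit NopC with the benefit of the whole system.

That would take a substantial loss of NopA, though, and I see little reason for one. An in-frame deletion leaves no cassette, terminator or premature stop. The promoter element lies upstream of the deleted sequence, and the 80 bp spacer should preserve nopA's ribosome-binding site. An effect on transcript stability is possible but unlikely to abolish secretion. The complemented strain also tests this, because nopC alone supplied in trans would not repair a defect in nopA expression.

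Losing NopA, by contrast, should prevent delivery of essentially all the effectors, including NopC, whereas the nopC mutant should still deliver the others.

On the stated assumptions, I therefore expect the nopC mutant to be intermediate: poorer than the parent and complemented strain, but better than the nopA mutant, which should still nodulate. That order should be clearest in nodule number and mass. Shoot mass may separate the strains less sharply, with uninoculated plants lowest under nitrogen-free conditions. I would run the comparison as planned.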